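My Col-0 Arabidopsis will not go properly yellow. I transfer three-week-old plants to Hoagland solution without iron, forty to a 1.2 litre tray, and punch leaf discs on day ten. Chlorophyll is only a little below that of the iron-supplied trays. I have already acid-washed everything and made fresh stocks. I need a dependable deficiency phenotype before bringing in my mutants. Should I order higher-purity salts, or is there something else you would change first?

Cut down to three plants per tray. That takes each from 30 ml to 400 ml and multiplies its manganese and zinc supply roughly thirteenfold. The transporters that roots turn on when short of iron let these metals in too, and their build-up probably accounts for some of the yellowing you want. Forty plants divide the supply so thinly that they tend to stay green, which purer salts would not fix.

Make up your numbers with extra trays. If shelf space runs out, twelve per tray should still give clear symptoms. Hold manganese and zinc at normal Hoagland concentrations, keep sulphate adequate, and renew every tray on the same days. Your controls, and later your mutants, need that same volume per plant.

The size of the effect is not well established across systems, so run replicate trays of three, twelve and forty once, with and without iron. Compare chlorophyll per area in leaves that developed after transfer. Should the sparse trays remain green, measure manganese, zinc and iron in those leaves before spending money on salts.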